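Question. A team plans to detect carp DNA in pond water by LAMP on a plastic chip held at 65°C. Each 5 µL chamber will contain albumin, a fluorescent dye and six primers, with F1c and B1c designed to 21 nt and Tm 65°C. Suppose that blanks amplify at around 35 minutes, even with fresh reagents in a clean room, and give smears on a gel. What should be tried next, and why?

Model answer. Parts of these primers only have to close a loop in their own strand, but have been made long enough to bind a free partner. Loop closure keeps the partners at high local concentration, so it probably needs less sequence. Longer oligonucleotides may also tangle with one another more readily and so seed false products.

The loop-closing parts are F1c and B1c, within FIP and BIP. Smears point towards primer-derived products, since contaminating target should give ladders. More cleaning is therefore unlikely to help, while abandoning the site could waste a usable assay.

The next step is to shorten both stems from their 5′ ends. In tubes at 65°C, about 12-17 nt often reduces background or reaction time. Whether that carries over must be checked on the chip. Keeping the other segments constant, make four pairs with stem Tm near 57, 52, 47 and 40°C, calculated apart from the rest of each primer. Include the lowest, since some sets clear only there, but avoid going down to 10 nt, which slows amplification. Run replicate positives and blanks for 90 minutes and choose the fastest pair whose blanks all stay quiet. Confirm it with about 20 negatives and a dilution series in pond extract, or move sites if no pair qualifies.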